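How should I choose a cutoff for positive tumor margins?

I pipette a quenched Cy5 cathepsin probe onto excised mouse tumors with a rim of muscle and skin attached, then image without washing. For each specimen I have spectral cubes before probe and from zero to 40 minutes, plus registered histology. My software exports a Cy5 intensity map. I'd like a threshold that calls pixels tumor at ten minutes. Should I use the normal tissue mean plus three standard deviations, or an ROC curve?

Since you have histology, use an ROC curve, but rebuild the map first. Your unwashed specimens carry intact probe, which fluoresces despite its quencher. A single Cy5 channel counts most of that as activation, so a puddle on muscle can cross either threshold. Subtracting time zero won't fix a puddle that forms later. Fortunately, intact probe can have a different spectrum, which lets you fit it separately.

1. Confirm that all cubes share the same settings. From each pre-probe cube, extract that specimen's autofluorescence and the bare stage.
2. Get the intact spectrum from skin immediately after pipetting. Stay well clear of tumor, where activation can start within a minute. Compare it with probe in a tube, but use the skin version.
3. Get the activated spectrum from tumor at its maximum, usually around half an hour. This captures binding and optical effects that purified enzyme may miss.
4. Subtract the matching autofluorescence from both probe spectra.
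5. Freeze the library and fit every cube as I = a·Activated + u·Intact + b·Tissue + s·Stage, allowing no negative weights.
6. For regional curves, sum a, subtract its pre-probe value, and divide by treated area, and by volume if that varied.
7. Check that the peak-normalized probe spectra differ by more than replicates do. Skin should land in the intact channel, while activated signal climbs in tumor. Run an inhibitor-treated specimen too, since solvent and concentration also shift spectra.
8. Build your ROC curve from the ten-minute map of a, less its pre-probe value. Test the chosen cutoff on specimens that you didn't use to choose it, and don't apply it to rinsed tissue.

The shift has been shown for just one probe and imager, and its benefit over baseline subtraction is unknown. Repeat the analysis without the intact component and see which margin calls change. If the spectra match, or a and u seesaw erratically, go back to one dye spectrum with baseline subtraction and an inhibitor control.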